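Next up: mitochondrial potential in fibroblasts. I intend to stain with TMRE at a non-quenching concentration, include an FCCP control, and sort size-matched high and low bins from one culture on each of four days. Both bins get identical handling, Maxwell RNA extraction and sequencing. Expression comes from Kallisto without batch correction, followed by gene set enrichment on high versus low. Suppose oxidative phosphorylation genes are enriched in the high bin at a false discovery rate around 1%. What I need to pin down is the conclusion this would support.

Let's begin with the four days. Culture and preparation differences could shift expression, but each day supplies both bins, so shared shifts largely cancel. To manufacture enrichment, a technical effect would have to favour the high bin repeatedly, which is unlikely with identical handling. Leaving day out of the model mainly costs sensitivity, and we can include it as a pairing factor.

Next we ask what the handling does. Detachment, buffer, sorting and Maxwell extraction act on both bins alike, and FCCP stays in its control tube. TMRE is the exception, because bright cells carry more of a dye that can inhibit respiration and sensitise mitochondria to light. However, it would have to raise a whole set of fairly stable transcripts between staining and lysis. With a non-quenching dose, momentary laser exposure and prompt lysis, that is unlikely.

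Finally, we consider what brightness measures. FCCP shows that uptake depends on potential, and size matching removes the simple explanation that bigger cells hold more dye. Equally sized cells can still differ in mitochondrial content, though, and that could contribute appreciably. It limits the mechanistic interpretation while leaving the association intact.

We can conclude that, among similarly sized fibroblasts, those with higher potential-dependent TMRE staining have coordinately higher relative expression of oxidative phosphorylation genes. This is good evidence of an association, without establishing causal direction or faster respiration. To claim higher potential per mitochondrion specifically, we would normalise to a potential-independent measure of mitochondrial mass.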